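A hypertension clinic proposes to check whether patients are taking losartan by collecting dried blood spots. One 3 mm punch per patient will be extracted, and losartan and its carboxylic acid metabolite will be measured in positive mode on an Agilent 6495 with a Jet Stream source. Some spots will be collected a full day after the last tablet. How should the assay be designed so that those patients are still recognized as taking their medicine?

The telling detail is that a sartan must be measured from only a few microliters of blood on a Jet Stream 6495. With so little drug available, the response per molecule becomes critical.

Let C be the blood concentration, b the blood volume in the punch, r the recovery, E the extract volume and v the injection volume. The amount injected is Cbrv/E. With response factor F, the peak area is A = FCbrv/E.

The punch fixes b, recovery cannot exceed one, and handling and peak shape restrict v/E. That leaves F. Most sartans have an [M+H]+ response about ten times higher with 1 mM ammonium fluoride than with 0.1% formic acid, on at least one example of this instrument. Choosing formic acid by reflex can thus cost as much signal as discarding nine tenths of the punch, and a faint peak could be read as a missed dose. Start with fluoride instead.

Next, convert the extract limit L into a blood limit, which is LE/(br). For solvent standards injected at 2 µL, L is a few tenths of a ng/mL with fluoride. Whether real samples enjoy tenfold lower limits remains open, so L must come from spot extracts, and the metabolite needs its own check.

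Extract blank spots with labeled internal standards and spike the extract with both analytes at 5–10 ng/mL. Make three 2 µL injections with each additive, flushing at the changeover. Keep the column, gradient and source settings identical, and broaden the acquisition windows to catch shifted peaks. Compare area and signal-to-noise on each analyte's weaker transition, since confirming the drug requires that transition too.

If the analyte that limits detection a day after dosing shows no better signal-to-noise, use formic acid. Otherwise, keep 1 mM ammonium fluoride and establish the reporting limit with spiked blood spots run in it.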